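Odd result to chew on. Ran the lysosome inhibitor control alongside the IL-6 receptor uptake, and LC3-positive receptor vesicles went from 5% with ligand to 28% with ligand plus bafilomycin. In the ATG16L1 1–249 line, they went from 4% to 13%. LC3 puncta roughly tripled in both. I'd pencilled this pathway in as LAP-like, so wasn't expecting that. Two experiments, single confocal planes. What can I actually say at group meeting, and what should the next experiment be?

You can say that bafilomycin reveals receptor/LC3 overlap, which looks partly dependent on the ATG16L1 C-terminus (28% versus 13%, two experiments). Tripled puncta also raise chance overlap, which could explain the entire rise in 1–249.

I'd drop "LAP-like" for now. Bafilomycin normally blocks that V-ATPase-dependent lipidation, and needing the WD40 domain doesn't by itself make a pathway LAP-like. Your result better fits brief encounters with autophagic membranes, perhaps amphisomes, that become visible when turnover slows. IL-10RB behaves similarly, though your receptor's route may differ. Before the meeting, estimate chance overlap by rotating one channel within cytoplasmic regions.

Next, compare both lines with and without ligand in vehicle, bafilomycin and E64d/pepstatin (10 µg/ml each), which spares the V-ATPase. Score z-stacks blind across three repeats, reporting total receptor vesicles too. Include ULK1 inhibition or FIP200 knockout, since losing overlap would support canonical autophagy, while persistence would suggest a noncanonical route. Monensin with and without bafilomycin will check that your dose blocks LAP-like lipidation.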